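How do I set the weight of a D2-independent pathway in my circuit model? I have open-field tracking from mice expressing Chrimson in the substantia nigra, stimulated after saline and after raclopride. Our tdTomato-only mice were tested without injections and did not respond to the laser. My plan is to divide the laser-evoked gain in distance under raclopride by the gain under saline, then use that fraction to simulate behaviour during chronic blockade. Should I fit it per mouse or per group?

Neither fit identifies that weight yet. Raclopride can make opsin-free mice move during laser delivery even when they ignore it undrugged, so much or all of your numerator could be nonspecific. The evidence is narrow, so measure this yourself.

Run tdTomato mice under both injections with matched light and previous exposure. For each treatment, calculate S as mean Chrimson gain minus mean tdTomato gain, in distance per minute. Use S(raclopride)/S(saline), carrying its uncertainty into the simulations. Unless S(raclopride) is reliably positive, your data do not establish that the pathway exists.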